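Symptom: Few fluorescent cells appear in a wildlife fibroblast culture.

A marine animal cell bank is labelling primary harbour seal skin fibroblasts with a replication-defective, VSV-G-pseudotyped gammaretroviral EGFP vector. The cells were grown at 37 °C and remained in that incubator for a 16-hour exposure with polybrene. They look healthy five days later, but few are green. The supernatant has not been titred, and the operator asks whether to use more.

Action: Titre the stock, then adjust the dose in the normal way.

With unusual species, infection temperature deserves a quick look. Reptile cells infected at a growth temperature near 26 °C can transduce poorly with mammalian vectors and benefit from a night at 37 °C. These seal cells were already at 37 °C throughout the exposure, so cold cannot explain the result. Leave the incubator setting alone.

At biosafety level 2, test serial dilutions of a fresh aliquot on a permissive mammalian line. If that line also labels poorly, replace or concentrate the stock, and avoid repeated freezing and thawing. If it labels well, try a range of doses on seal cells at about 40% confluence. Make sure that they are actively dividing, since gammaretroviral vectors depend on mitosis. Start with 4–8 µg/mL polybrene, and include untreated and polybrene-only wells to detect toxicity.

Change the medium the following morning and score fluorescence after about three days. Use the lowest dose that supplies enough healthy, proliferating, labelled cells.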